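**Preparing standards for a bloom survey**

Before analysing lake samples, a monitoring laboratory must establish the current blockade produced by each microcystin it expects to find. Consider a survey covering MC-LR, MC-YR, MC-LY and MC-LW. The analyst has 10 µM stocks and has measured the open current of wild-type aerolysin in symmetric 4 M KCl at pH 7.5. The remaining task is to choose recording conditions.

Load cis with 50 nM MC-LR or MC-YR, or no more than 25 nM MC-LY or MC-LW. Use 160 mV throughout, because the hydrophobic congeners linger at 100 mV. Aerolysin combines efficient capture with long retention, so the micromolar doses customary for α-hemolysin produce two-level blockades that often persist and obscure identification.

A low event count may thus indicate too much analyte. Treat these concentrations as starting values and examine the raw current. Stepped or persistent blockades call for dilution and a voltage check, whereas clean, widely spaced ones call for longer recording.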